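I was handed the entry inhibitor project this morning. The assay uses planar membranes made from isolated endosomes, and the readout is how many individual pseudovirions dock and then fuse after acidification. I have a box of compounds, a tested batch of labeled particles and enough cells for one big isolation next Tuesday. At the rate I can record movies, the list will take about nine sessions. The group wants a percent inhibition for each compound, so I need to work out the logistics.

My first decision is where the endosomes go on Tuesday night, because I can't undo that one. I would normally reach for the −80 °C freezer, but that risks misshapen membranes that still collect particles and won't fuse with them. I'll clear a space at 4 °C and warn everyone helping that nothing gets frozen.

That gives me two weeks, so I'll book all nine sessions now and make membranes for each as I go. Anything left over waits for another isolation.

I need a fresh baseline, then a vehicle run every session. Each must show a smooth membrane and real fusion, since docking alone would reassure me falsely.

I expect fused-over-docked efficiency to slip by something like a quarter. Against Tuesday's baseline, an inert compound tested last could look 25% inhibitory, so I'll use 1 − (compound efficiency / that session's vehicle efficiency). I'll also leave time to count a third more particles near the end.

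The support for that estimate is slim, so my own controls will decide when this batch is finished.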